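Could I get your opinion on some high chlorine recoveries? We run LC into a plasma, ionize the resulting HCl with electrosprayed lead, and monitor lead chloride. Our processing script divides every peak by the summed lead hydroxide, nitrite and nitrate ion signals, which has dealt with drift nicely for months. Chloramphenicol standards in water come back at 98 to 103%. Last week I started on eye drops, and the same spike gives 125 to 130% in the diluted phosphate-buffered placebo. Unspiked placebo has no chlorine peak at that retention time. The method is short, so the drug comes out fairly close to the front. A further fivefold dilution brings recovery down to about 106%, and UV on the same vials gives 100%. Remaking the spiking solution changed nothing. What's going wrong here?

My best bet is that phosphate is shrinking your denominator. It elutes at the front, becomes phosphoric acid after the plasma, and converts the lead reagent ions to PbH₂PO₄⁺. Lead favors chloride, so that ion probably still ionizes HCl, but your script doesn't count it. Lead chloride falls much less than the reagent ions, and the ratio reads high. A 25 to 30% dip would explain your result. That fits the dilution, UV and clean placebo.

In your existing files, plot raw lead chloride and each reagent ion separately for a standard and spiked placebo. If you have full scans, look for PbH₂PO₄⁺ at m/z 305 under the drug.

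- If the reagent ions dip under the drug while its raw area holds or falls less, normalization is responsible. Reprocess using reagent signals from a clean window before the front, which still corrects drift. Check spike recovery again, since this may uncover some suppression, especially with heavy phosphate.
- If the raw area rises by about 25% with steady reagent ions, the enhancement is real, possibly from buffer sodium altering the plasma chemistry.

The lasting fix for either is to separate the drug from the salts. Start at about 5% organic, hold for two minutes, then ramp, diverting the front to waste with makeup flow to the plasma. Inject buffer alone to see when the reagent ions recover, and put the drug after that.

If the method must stay short, desalt on reversed-phase SPE or calibrate in equally diluted placebo.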